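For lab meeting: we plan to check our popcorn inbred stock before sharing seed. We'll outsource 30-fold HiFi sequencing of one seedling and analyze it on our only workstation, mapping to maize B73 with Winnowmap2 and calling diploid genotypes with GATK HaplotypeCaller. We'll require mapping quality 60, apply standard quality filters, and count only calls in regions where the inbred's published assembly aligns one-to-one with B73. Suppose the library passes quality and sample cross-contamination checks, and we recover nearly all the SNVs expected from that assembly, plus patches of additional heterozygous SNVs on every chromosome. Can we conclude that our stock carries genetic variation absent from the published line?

Random sequencing error is a poor explanation for clustered heterozygous calls in 30-fold HiFi data, and the stated checks make contamination unlikely. Recovering nearly all the expected SNVs supports the stock's identity and the pipeline's sensitivity. It says little, however, about false positives. Residual heterozygosity or an old outcross could produce patches, so the question is whether a fully homozygous plant could produce them too.

Maize inbreds differ extensively in duplicated genes and transposon content. If the popcorn carries two related copies of a segment and B73 carries one, reads from both can align to that single location. Fixed differences between the copies then appear to a diploid caller as heterozygous SNVs, with convincing base qualities and allele balance. Such duplications are scattered through the genome, so patches on every chromosome would be expected.

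Long reads and Winnowmap2 reduce misplacement, but cannot put a read on a copy missing from the reference. Mapping quality 60 means only that there is no close competitor within B73. The one-to-one restriction removes some troublesome regions, but it filters positions using an assembly alignment and does not control which reads land there. Long flanks can establish a unique match for the true counterpart while the extra copy remains unaligned, its reads still contributing to the calls. Standard filters need not catch this.

The explanations can be separated cheaply on one workstation by extracting the reads covering the patches and remapping them to the inbred's complete published assembly. Reads from duplicates represented there should separate between loci and lose their heterozygosity, whereas true alleles should remain together at ordinary depth.

Until that is done, there is a substantial risk that the patches reflect sequence already present in the published line, and the conclusion that the stock carries additional variation is not justified.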